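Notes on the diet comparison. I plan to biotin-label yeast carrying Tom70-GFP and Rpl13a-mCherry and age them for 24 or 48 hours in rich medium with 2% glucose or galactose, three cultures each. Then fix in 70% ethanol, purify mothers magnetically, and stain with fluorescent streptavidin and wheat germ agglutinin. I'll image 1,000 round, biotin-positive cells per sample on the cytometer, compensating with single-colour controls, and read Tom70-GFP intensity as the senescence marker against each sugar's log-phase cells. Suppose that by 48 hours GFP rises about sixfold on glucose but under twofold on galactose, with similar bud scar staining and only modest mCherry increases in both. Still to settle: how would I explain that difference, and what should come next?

If this comparison misled you despite clean controls, I would look first at the denominator. Galactose derepresses mitochondrial biogenesis, so its log-phase cells may start brighter. Erasing your difference would take a baseline more than threefold higher, however. Some elevation is likely, but that much is less so, and your raw intensities will settle it.

The other blind spot is that brightness might reflect something peculiar to Tom70-GFP. Ethanol fixation is shared by all samples, and the modest mCherry increases argue against general protein accumulation or cell enlargement. A tag artefact would have to be strongly dependent on both age and sugar, and so would autofluorescence. Real accumulation of mitochondrial outer membrane material is likelier, although one marker cannot establish the whole senescent state.

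I would read the result as galactose suppressing the mitochondrial changes associated with senescence, plausibly because respiration stays active. Similar bud scar staining argues against those mothers simply being younger, but nothing here shows a longer lifespan. Next, compare absolute intensities and mitochondrial images, then confirm with a tag-independent measure such as late-life division time in untagged mothers. To test the mechanism, ask whether impairing respiration, for example by deleting COX9, removes the protection, provided the mutant still grows adequately on galactose.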